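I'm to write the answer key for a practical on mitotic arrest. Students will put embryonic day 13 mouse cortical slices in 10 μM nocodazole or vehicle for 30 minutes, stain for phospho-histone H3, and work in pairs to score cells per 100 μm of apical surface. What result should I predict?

They'll be measuring against part of the specimen, trusting it to stay put. An internal standard that reacts adds its own response to the answer. In mouse ears lit with ultraviolet from one side, the shaded dermis inexplicably pales, making the lit side's darkening look greater.

Our standard is apical length, which nocodazole can increase about 1.2–1.3-fold as the wall thins. Half an hour may bring no mitotic buildup, so students could find density down a fifth and decide that the drug prevents entry into mitosis.

The key will predict a possible raw dip, and note that labs disagree. Each pair must check by tracing landmark-to-landmark length before and after incubation. They'll divide the treated fold change by the vehicle's, then multiply treated density by that number. I expect corrected values near control.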